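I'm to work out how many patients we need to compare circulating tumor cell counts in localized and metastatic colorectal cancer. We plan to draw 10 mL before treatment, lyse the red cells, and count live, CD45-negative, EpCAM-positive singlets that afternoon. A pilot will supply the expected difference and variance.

My calculation will inherit a rule that one marker proves a cell is a leukocyte. Markers often extend beyond the populations first surveyed, and every carrier gets the same name. In irradiated brain, NG2 counts of dividing myelin-cell precursors also take in resident immune cells.

Here the misnamed cells would be discarded. Some tumor cells carry CD45, possibly from leukocyte vesicles, and apparently more often with metastasis. The pilot could therefore understate our difference, and no fixed correction would repair it.

I'll change the panel first: CD3, CD14, CD16, CD19, CD20 and CD56 pooled to flag leukocytes, with CD45 only subdividing EpCAM-positive cells. Since tumor cells can also carry CD3, CD14 or CD16, I'll collect lineage-positive, EpCAM-positive events separately for imaging and ideally copy-number profiling. Then I'll calculate enrollment from both lineage-negative subsets plus those verified cells.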